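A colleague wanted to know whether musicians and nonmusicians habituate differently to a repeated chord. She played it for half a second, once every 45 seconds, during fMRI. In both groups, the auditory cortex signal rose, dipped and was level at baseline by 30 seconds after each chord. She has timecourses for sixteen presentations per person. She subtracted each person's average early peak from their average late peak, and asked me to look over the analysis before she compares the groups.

A hasty early-to-late comparison can report a difference in habituation where none exists. This happens when brief stimuli come close together in a block. Each leaves an undershoot that subtracts from later responses, so a group with shallower undershoots keeps a higher plateau and seems to habituate less. In that design, one has to measure the dip after the block and account for it before interpreting the decline.

Her chords, however, are 45 seconds apart, and the signal has recovered by 30 seconds in both groups. Each dip is over before the next chord, so nothing accumulates. The last peak starts from a recovered baseline, just as the first does. Her subtraction is appropriate, and she can finish as planned.

1. Express each response as percent change from the mean of the four seconds before that chord.
2. Apply the same motion exclusions to both groups, and check that enough early and late presentations remain for each person.
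3. Choose one peak window, such as 4–6 seconds, and confirm it on the timecourse pooled across groups and presentations.
4. Average that window over early and late presentations, for example the first four and the last four. Fix this choice before looking at group differences.
5. Calculate late minus early for each person. A negative score means that the response has shrunk.
6. Compare the scores with Welch's t-test, and report the difference with its confidence interval. Report the early amplitudes too, since a group that starts higher has more to lose.

She has no need to match participants on their dips or add them as a covariate. If the groups start at comparable amplitudes and one declines further, she can describe that as greater habituation of the BOLD response to the chord.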